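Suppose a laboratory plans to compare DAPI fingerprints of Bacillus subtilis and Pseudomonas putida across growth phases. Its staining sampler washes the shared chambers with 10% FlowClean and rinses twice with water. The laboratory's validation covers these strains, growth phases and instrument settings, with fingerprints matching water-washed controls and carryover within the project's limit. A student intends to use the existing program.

**1. When can a wash between samples compromise this kind of measurement?**

The risk arises when cleaner travels through the chambers where the next sample is prepared. On the OC-300, neat or 10% FlowClean slightly changes the DAPI fingerprint of live Kocuria rhizophila, even with two water rinses. For certain species, neat cleaner also leaves as many cells behind as water does. A 1% solution avoids that change and cleans nearly the same as 10%, making it the starting point for an unchecked system.

**2. Which fact settles the present case?**

The validation covers both possible costs under the conditions the student will use. Agreement with water-washed controls shows that the cleaner is not detectably distorting these fingerprints, and the carryover is low enough for the question. An effect in another species does not outweigh direct evidence about these two.

**3. What should the student run?**

Diluting the cleaner would mean validating a new wash with no problem to solve. The student should run the growth comparison with the existing 10% wash and two rinses.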